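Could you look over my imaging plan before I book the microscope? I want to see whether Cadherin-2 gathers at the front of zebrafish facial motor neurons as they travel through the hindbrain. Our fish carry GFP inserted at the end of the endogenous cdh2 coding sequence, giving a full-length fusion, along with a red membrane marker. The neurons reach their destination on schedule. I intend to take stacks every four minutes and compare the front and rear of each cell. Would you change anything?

Go ahead with the full-length fusion. Cadherin reporters cause trouble when they are overexpressed on top of the native supply, where added adhesion or surplus catenin-binding tails can halt migration. That is when I would remove both EC2–EC4 and the tail. Your tag is in the endogenous gene, so you have added no extra copies, and those deletions would disable protein the neurons need.

Collect your stacks, outline cells with the red marker, and divide the GFP signal in each third by the cell total. Compare pausing and elongating phases separately.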